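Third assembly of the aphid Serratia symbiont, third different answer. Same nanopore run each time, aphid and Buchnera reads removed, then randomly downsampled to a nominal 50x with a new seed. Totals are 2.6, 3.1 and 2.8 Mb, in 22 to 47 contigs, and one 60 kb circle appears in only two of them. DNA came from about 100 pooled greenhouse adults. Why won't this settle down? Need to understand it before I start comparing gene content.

Most likely your true Serratia depth is well below 50x, so each draw leaves different gaps. Assemble all the reads with Flye --meta, map them back, and check in this order:

1. Low Serratia depth means leftover aphid or other bacterial reads inflated your estimate. Bin first and downsample last, also checking that Buchnera subtraction hasn't removed conserved Serratia regions. With raw signal from unamplified DNA, try binning reads by Dam methylation (6mA at GATC), first confirming that known Serratia reads carry it and aphid reads don't.
2. Good depth with breaks at insertion sequences points to repeats. Keep the longest reads, which random sampling discards.
3. Linked variants at intermediate frequencies suggest mixed strains. Resequence a line founded from one female.

The circle could be a plasmid, an APSE-related phage sequence or a leftover aphid repeat, so check its genes, depth and junction-spanning reads. Before calling any gene absent, confirm that against the unfiltered reads.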